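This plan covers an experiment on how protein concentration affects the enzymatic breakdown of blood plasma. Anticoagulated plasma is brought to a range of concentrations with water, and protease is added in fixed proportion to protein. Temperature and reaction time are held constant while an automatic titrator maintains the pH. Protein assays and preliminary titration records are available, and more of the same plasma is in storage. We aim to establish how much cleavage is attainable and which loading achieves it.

Rationale. The main comparison will be between dialysed and untreated plasma. A series made with water alone varies salts and anticoagulant together with protein, which can imitate substrate inhibition. It also leaves their amount per unit of enzyme constant, so agreement between the lowest loadings does not establish an uninhibited baseline. With citrated bovine plasma and Alcalase, expect untreated material to fall short by a third to a half.

Procedure.

1. Retain an untreated portion of the stock.
2. Dialyse the rest cold against distilled water through a membrane of about 14 kDa cutoff. Continue changing the water until its conductivity remains close to the fresh value, around 1 µS/cm.
3. Redetermine protein, since dialysis alters it, and use the new figure for every dilution and enzyme dose.
4. Hydrolyse both preparations identically, covering at least the bottom and top of the range.
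5. Compute the degree of hydrolysis as DH (%) = 100 × V × N / (m × α × h), from base volume V in mL, normality N and protein mass m in grams. For bovine plasma h is 8.3 meq/g, and at pH 9 and 60 °C α is 0.992.

Interpretation. We will report the gap between preparations at each loading and the trend within each. A free amino group assay will check that the gap reflects cleavage. A decline seen only in untreated plasma will not be ascribed to protein concentration. To compare peptides, we will stop further reactions at matched DH and examine their size distributions, which can differ even when DH agrees.

Limits. The expected shortfall is based on one enzyme and one plasma source, so our paired runs will establish whether it applies. We will name no solute as the cause without adding it back to dialysed plasma. Predictions for any process using untreated plasma will come from the untreated series.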